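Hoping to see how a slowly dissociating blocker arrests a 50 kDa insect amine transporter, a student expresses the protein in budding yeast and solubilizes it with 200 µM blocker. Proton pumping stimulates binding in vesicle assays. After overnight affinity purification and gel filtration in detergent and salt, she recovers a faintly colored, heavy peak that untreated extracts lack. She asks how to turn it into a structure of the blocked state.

Follow one transporter through the preparation. Solubilization destroys any gradient, so initial loading is unknown. The columns then remove free blocker, so any that dissociates goes unreplaced. At equilibrium, with free concentration L and dissociation constant Kd in detergent:

bound fraction = L / (L + Kd).

As L approaches zero, only slow release preserves binding, and vesicle kinetics cannot guarantee that. Raising L after purification can fill the site even without pumping. Hence she should add 100 µM blocker, exceeding the protein concentration, and wait two hours on ice.

Elution reports overall particle size, so it proves neither loading nor self-association. The color suggests a yeast partner, which she should identify by gel and host-proteome mass spectrometry. If it is uniform and improves alignment, she should keep the extraction dose too, checking the partner for biological relevance and structural distortion.

The evidence is narrow and laboratories disagree, so she should image samples with and without the second dose, compare conformations, and model blocker only where the pocket density warrants it.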